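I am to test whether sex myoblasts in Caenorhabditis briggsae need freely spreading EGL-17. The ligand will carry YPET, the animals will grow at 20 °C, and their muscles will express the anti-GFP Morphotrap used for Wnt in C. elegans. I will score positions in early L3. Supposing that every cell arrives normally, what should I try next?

I would be relying on a binder whose record belongs to another target. Sharing a tag doesn't ensure being caught, and an empty trap leaves an animal looking as though the signal never had to travel. Here I could wrongly dismiss EGL-17 dispersal. In C. elegans, this trap captures no visible EGL-17::YPET, for unknown reasons, so I suspect the same in its relative.

My next step is to image the muscles near the source, with and without the trap. If they collect nothing, I'll try the ligand's own receptor. Muscle expression of EGL-15(5A) makes a sink in C. elegans, though it displaces only about half the myoblasts. I'll express the corresponding briggsae isoform, look for ligand on muscle, and measure depletion in correctly positioned myoblasts against controls of the same stage.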